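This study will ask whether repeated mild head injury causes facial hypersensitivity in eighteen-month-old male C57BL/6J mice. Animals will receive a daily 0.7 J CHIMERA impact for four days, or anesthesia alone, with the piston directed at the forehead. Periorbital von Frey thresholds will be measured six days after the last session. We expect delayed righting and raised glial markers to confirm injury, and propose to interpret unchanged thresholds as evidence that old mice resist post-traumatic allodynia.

**Design amendment.** A bregma group will be added in a pilot. In young adult males on this regimen, forward impacts leave thresholds near sham, while impacts about 5 mm farther back, over bregma, lower them by roughly 0.8 g. Righting time and glial markers increase with both. If old mice share that pattern, which needs checking, we could mistake an effect of placement for an effect of age.

**Procedure.** Mice will be randomized to sham, forehead or bregma, with matched anesthesia and equal impact energy. External landmarks will set head position, and piston ink will document contact. A blinded observer will record baseline and day-six thresholds.

**Analysis.** We will model day-six threshold on group and baseline, reporting each site against sham and the between-site difference with 95% confidence intervals. Righting and glial results will describe injury only.

**Decision.** A fall confined to bregma will fix that site for the main study, while a fall at both will permit either. If neither responds, we will audit placement, delivered energy and testing. Unchanged forehead thresholds alone will not be reported as resistance to allodynia.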